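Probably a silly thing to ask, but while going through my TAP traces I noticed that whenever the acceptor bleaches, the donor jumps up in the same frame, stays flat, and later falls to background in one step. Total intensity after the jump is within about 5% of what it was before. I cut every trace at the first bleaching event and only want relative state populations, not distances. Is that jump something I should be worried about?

No, that jump is exactly what a good single-molecule FRET trace should show. Once the acceptor bleaches, the donor stops transferring energy and emits more itself. Its later single-step loss supports there being just one donor.

The nearly unchanged total intensity means your gamma factor is close to 1, so correcting for it would barely move the FRET peaks and should not change your relative populations.

Keep cutting just before the first bleaching event, so that donor-only frames cannot masquerade as a low-FRET state, and carry on with your analysis.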